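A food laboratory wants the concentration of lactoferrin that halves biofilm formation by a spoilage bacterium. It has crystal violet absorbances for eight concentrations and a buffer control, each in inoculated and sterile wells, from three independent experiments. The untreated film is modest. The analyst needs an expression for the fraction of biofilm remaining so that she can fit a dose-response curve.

Begin with what holds dye in each well. At dose c, let B(c) be the biofilm signal, b the ordinary background and I(c) the extra staining caused by protein in sterile medium. Then:

Sterile reading: S(c) = b + I(c)

Culture reading: C(c) = b + B(c) + fI(c)

The fraction f is unknown and may vary with dose. Bacteria might degrade the protein or compete for plastic, although these explanations are untested.

Subtracting dose-matched blanks gives B(c) − (1 − f)I(c). If interference rises with dose and f is below one, this can fall even when biofilm is constant, yielding a half-inhibitory concentration for an inactive protein. Plot the raw readings, because any S(c) clearly above C(c) rules out f = 1.

Instead, use the sterile buffer blank throughout:

R(c) = [C(c) − S(0)]/[C(0) − S(0)]

The denominator must be clearly positive. Report I(c) = S(c) − S(0) separately. For f between zero and one, the true fraction lies between R(c) − I(c)/[C(0) − S(0)] and R(c), ignoring sampling error.

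Fit each experiment only if R actually falls through one half. Otherwise, report that staining was not halved. Where the bounds are wide, count viable attached cells before quoting a concentration.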